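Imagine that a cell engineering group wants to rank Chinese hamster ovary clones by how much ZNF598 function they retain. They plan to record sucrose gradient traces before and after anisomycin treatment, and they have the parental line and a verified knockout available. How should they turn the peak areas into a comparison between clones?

Ranking by halfmer area assumes halfmers need ZNF598. In anisomycin-treated human cells they can persist without it, making this a risk in hamster cells too.

Each peak combines a baseline with a drug response, so take Δ = treated − untreated for polysomes, 60S and 80S. Some response may survive knockout, so the ZNF598-dependent part is Δparent − Δknockout. A clone's shortfall is Δparent − Δclone. Dividing gives 100 × (Δparent − Δclone)/(Δparent − Δknockout), an unvalidated, possibly nonlinear score.

Report halfmers separately, and try ranking by this score averaged over signals that clearly separate your hamster controls.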